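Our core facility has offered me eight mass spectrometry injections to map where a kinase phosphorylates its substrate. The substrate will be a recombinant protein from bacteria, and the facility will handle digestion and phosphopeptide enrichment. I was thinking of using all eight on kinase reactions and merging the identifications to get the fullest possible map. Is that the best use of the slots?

I would spend them on one blank, three substrate-plus-ATP controls and three kinase reactions, in that order, keeping one spare. Recombinant protein from bacteria can show phosphosites when no kinase has been added, and merging eight kinase runs would collect those along with the real targets. Some labs see more of this than others, so your own preparation has to answer the question.

Make each reaction separately from one batch. A lone control is too easily misleading, as these sites may surface in only some runs. Ask the facility to add equal β-casein to every sample and to keep digestion, enrichment, acquisition and searching the same throughout. Then score each site by how often it appears in each condition.

Should the controls be clean, attribute the recurring sites to your kinase preparation. Should they contain sites, it is worth trying a quantitative filter first: obtain peak areas from all six runs, even without identifications, and scale them to β-casein. Put a site on your map when it rises reproducibly by more than the replicates vary, and mark the remainder as possible targets.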